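At a glance, a receptor model that holds its ligand backwards looks like a failure. Yet drug screening uses the emptied pocket, whose odd shape possibly suits other compounds better. Insist on the pose seen in the crystal, and you may discard your best model untested.

Tumor biologists face something similar when sequencing single nuclei. They routinely reject profiles rich in mitochondrial RNA as damaged, but dying tumor regions really produce such profiles, so cancer cells get undercounted. In both fields, a test modelled on ordinary members shuts out one legitimate kind.

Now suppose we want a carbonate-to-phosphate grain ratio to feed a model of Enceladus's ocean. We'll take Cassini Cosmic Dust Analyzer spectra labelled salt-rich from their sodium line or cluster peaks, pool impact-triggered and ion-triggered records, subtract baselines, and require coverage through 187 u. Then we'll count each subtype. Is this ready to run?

Notice that the label is awarded before we examine anything, and an unusual grain has fewer ways to earn it. The sodium line is our crystal pose, the expected credential. When arriving Na⁺ starts the recording, that line is missing. Carbonate-rich grains get in on their clusters anyway, while phosphate-rich grains, lacking those clusters, probably go the way of the tumor nuclei. We would hand the modellers too much carbonate per phosphate, perhaps nearly threefold, although that size rests on few grains.

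So amend the plan. Coverage through 187 u cannot restore information lost at 23 u. Read each trigger mode from the metadata and see whether phosphate is concentrated in impact-triggered records. If so, recount both subtypes in those alone, and give the modellers that ratio, with the pooled one marked as probably high.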